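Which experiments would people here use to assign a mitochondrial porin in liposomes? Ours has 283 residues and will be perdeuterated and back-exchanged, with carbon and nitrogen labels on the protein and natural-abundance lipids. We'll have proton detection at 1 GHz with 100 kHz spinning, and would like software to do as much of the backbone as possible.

People tend to worry about lipid background, but unlabelled lipids are largely filtered out by the transfers through carbon and nitrogen. Think instead about how many near twins your software has to distinguish. Whenever facts are gathered separately and filed under one tag, duplicate tags make it uncertain which facts describe the same thing.

The customary six 3Ds file every CA, CO and CB shift under an amide peak. At your chain length, duplicates probably muddle those files, and similar carbon shifts then fit several neighbours. For a comparable barrel in 2D crystals, automation may place only a quarter of the residues despite narrow lines, rising to about half with one extra linking pair. There isn't much evidence, and liposomes at your field may differ, but I would suspect the same shortfall.

Plan for eight spectra from day one. Keep the standard CA, CO and CB pairs, beginning with (H)CANH, and try the longer experiments briefly. If they are sensitive enough, add 4D (H)COCANH and (H)(CO)CACONH, which deliver CA and CO already paired. If not, try 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which give the neighbouring nitrogens directly. Define the pair in FLYA's library and compare runs on six and eight peak lists. If linking was the limitation, the eight should give longer stretches, which you should verify in the spectra.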